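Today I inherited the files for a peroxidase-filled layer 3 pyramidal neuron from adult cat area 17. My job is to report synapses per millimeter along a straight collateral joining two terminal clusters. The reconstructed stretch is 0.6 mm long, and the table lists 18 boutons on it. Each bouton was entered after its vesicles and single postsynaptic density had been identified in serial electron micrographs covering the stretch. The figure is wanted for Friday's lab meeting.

Can I simply divide the count by the length? I would hesitate if these were swellings scored only by light microscopy. On the segments joining clusters in these cells, roughly half of such swellings make no synapse, often containing mitochondria but lacking vesicles. For that kind of list, I would multiply by about 0.55, while leaving cluster counts essentially alone.

However, admission to this table required vesicles and a postsynaptic density. Any swelling that held only mitochondria was excluded before the file reached me. Every row already represents one synapse, so discounting the rows would remove real contacts and leave my answer nearly half too low.

The ordinary calculation is right: 18 synapses divided by 0.6 mm gives 30 synapses per millimeter. I will report that value and say that it describes one stretch of one axon. The legend will also state that the contacts were identified by electron microscopy, so that anyone reusing the number knows it needs no further conversion.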